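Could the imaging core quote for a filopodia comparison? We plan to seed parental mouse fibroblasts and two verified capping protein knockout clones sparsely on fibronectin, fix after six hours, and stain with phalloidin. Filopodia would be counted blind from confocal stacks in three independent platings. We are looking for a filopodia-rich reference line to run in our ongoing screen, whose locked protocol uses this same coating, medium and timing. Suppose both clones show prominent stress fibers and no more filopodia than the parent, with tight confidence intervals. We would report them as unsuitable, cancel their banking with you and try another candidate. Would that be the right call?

Losing capping protein leaves barbed ends free to elongate, so abundant filopodia are a reasonable expectation. They are not guaranteed, though. The outcome depends on the cell's elongation and bundling factors, and a strongly adherent fibroblast could direct the extra actin into contractile bundles. Prominent stress fibers without extra filopodia would therefore be biologically plausible.

Could the negative result be misleading? Both knockouts are verified, and agreement between two clones makes a clonal oddity less likely. Sparse seeding exposes the cell edges, blind counting limits bias, and tight intervals across three platings argue against missing a large increase. Fixation can lose delicate protrusions, and still images miss changes in their turnover, but a useful filopodia-rich reference should stand out with ordinary fixation and phalloidin staining.

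The strongest alternative is that the phenotype depends on context. Fibronectin promotes adhesion and contractility, and by six hours an early burst of filopodia during spreading could be over. Another coating or an earlier time might give a different result. That would matter if the claim were that capping protein loss never increases filopodia in these cells. Here, however, the line must perform in a locked screen with exactly this coating, medium and timing. Finding filopodia under other conditions would not make it a usable reference, so I see no reason to add those experiments to the quote.

I am confident that this would be the right call. The quote should cover the three lines in three independent platings as proposed. If the result is as described, report both clones as unsuitable under the screen's conditions, cancel their banking and move to the next candidate.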